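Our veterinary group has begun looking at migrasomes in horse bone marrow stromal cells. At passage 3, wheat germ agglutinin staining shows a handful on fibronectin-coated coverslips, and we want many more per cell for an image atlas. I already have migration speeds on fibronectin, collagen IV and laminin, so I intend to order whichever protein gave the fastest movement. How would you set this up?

Choose by migrasome counts, and include poly-L-lysine before you order. Speed misses the migrasomes that form when a resting cell draws in its edges. Human marrow stromal cells use this route and seem to carry more on poly-L-lysine than on your three proteins, probably because fibres stay better attached. Horse cells may differ, so test them. Apply poly-L-lysine and fibronectin to separate coverslips at 5 µg/cm², fix after 24 hours, and count around more than 50 well-separated cells per coating. Do this three times independently and take the consistently higher median.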